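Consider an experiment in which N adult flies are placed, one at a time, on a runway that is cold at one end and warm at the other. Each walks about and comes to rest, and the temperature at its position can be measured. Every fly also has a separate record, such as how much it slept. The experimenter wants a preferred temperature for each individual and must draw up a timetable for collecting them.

Write a reading as

reading = individual preference + settling error(t) + daily shift + noise,

where t is time on the runway. For a lone fly, settling error becomes small by about three minutes. Waiting 10–20 minutes therefore removes little more error, and the path taken is not needed.

The daily shift behaves differently, because preference climbs through the light period. With handling time h, a session lasts N(t + h), so every extra minute per trial spreads the flies across N more minutes of that climb. Any treatment effect that fades with recovery also decays in the queue.

The best t is thus the shortest that allows settling. Leave each fly undisturbed for three minutes, read the temperature once where it sits, and interleave groups within a fixed window W. Capacity is W/(t + h). For W = 120 and h = 2 minutes, that is 24 flies, against five with twenty-minute trials.

The settling time has limited support and does not apply to groups. Check it by comparing 3, 10 and 20 minutes, especially with new runways or slow flies.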